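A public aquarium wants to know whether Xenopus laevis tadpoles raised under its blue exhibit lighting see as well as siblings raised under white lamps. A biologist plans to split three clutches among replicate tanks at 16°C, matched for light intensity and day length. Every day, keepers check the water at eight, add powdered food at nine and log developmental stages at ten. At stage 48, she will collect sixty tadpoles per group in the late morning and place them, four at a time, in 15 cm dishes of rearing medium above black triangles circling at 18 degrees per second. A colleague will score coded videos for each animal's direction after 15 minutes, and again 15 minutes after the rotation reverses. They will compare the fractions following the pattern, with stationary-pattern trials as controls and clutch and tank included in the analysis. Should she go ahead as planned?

Following a moving pattern measures vision only when an animal is disposed to swim after it. Very young tadpoles live on yolk, so meal timing hardly enters into their performance. By stage 48 they are filter feeders, and these will be collected only two or three hours after powdered food is added. At 16°C they will probably still be digesting, and recently fed animals may hover and filter instead of tracking the triangles. The size of that effect is uncertain, but it could push both groups toward chance and make unequal vision look equal. Feeding both groups alike would not prevent this, and stationary controls would expose a weak response without rescuing the comparison.

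Other concerns are better covered. Lighting could alter the pace of development, but testing at a fixed stage largely deals with that. Tadpoles sharing a dish may influence one another, although judging the treatment against variation among replicate tanks limits the risk of false confidence. A habitual circling direction is exposed by the reversal, and coded videos protect the scoring. The rotation is slow enough to be a reasonable stimulus, while fifteen minutes should allow much of the disturbance from handling and the change of light to subside. Bold black triangles could miss a subtle loss of acuity or color discrimination, but they remain a fair test of basic motion vision.

She should go ahead with one change to the keepers' routine. On test days, the nine o'clock feed should be withheld from the tanks being sampled in both lighting groups until their trials are finished. Every tadpole is then tested in the same late-morning window, about a day after food was last added.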